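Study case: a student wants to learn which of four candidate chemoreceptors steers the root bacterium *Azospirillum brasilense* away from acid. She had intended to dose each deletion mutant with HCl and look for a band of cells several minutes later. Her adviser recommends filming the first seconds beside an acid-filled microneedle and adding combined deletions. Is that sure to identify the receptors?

**1. Is success guaranteed?**

No. The method works in *Helicobacter pylori* and is the right default here, but *Azospirillum* need not use the same receptors, and her four candidates might not include them all. Brief movies could also miss a role confined to long exposure.

**2. What is wrong with scoring single mutants for bands?**

It misleads in both directions. *H. pylori* without TlpB forms no band after an acid bolus, yet flees a point source within seconds. Receptors also cover for each other: in strain PMSS1, every single knockout escapes, while losing TlpA and TlpD together abolishes escape. She should allow for both problems.

**3. What should she do?**

She should film wild type, a nonchemotactic control, and single and combined deletions side by side in her medium. Starting with 100 mM HCl at 30 hPa, she records from 5 seconds before needle insertion to 20 seconds after, three to five times per strain, and normalizes track counts to the pre-insertion count. She assigns escape to the receptors whose loss leaves cells swimming near the tip while wild type flees.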